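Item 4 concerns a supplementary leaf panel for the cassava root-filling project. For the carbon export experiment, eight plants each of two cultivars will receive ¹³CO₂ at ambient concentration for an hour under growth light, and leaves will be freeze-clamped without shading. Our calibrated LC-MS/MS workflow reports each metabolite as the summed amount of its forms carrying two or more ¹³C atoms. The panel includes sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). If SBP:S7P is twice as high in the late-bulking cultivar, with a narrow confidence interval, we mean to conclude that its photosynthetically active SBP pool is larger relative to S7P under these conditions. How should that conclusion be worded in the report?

The main thing that could separate your cultivars, apart from their Calvin cycle pools, is material that sits in the leaf without taking part in photosynthesis. A whole-leaf extract mixes compartments and cell types, so a cultivar with a large inert store of either compound would give a misleading ratio of totals. Your workflow, though, counts only molecules carrying at least two ¹³C atoms, so a store that stays unlabelled is excluded from both numerator and denominator.

Natural abundance hardly undermines that. Only about a quarter of one percent of seven-carbon molecules carry two or more ¹³C atoms by chance, so an inert pool would have to be enormous to contribute much. Unequal labelling speed would matter after a pulse of seconds, but these intermediates turn over rapidly, and after an hour nearly all actively cycling molecules should pass your threshold in both cultivars. Summing the labelled forms also makes the result insensitive to exactly how heavily each is labelled. Some label may reach S7P outside the chloroplast, but that is still recently fixed carbon, and naming the labelled pools describes it accurately.

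A shared handling error could distort both cultivars, particularly because SBP responds within seconds to darkness or altered CO₂. Ambient CO₂, growth light and unshaded freeze-clamping address that directly. Calibration covers the different responses of the two compounds in the instrument, and a ratio within each extract cancels differences in leaf mass or water content. Your claim also stays with relative pool size, which is what these eight plants per cultivar will measure.

Your conclusion can stand, and I am confident in this wording: "Under the conditions tested, the photosynthetically active SBP pool was about twice as large relative to S7P in the late-bulking cultivar, with both pools measured as forms carrying two or more ¹³C atoms after one hour of ¹³CO₂ labelling (fold difference and confidence interval; eight plants per cultivar)."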